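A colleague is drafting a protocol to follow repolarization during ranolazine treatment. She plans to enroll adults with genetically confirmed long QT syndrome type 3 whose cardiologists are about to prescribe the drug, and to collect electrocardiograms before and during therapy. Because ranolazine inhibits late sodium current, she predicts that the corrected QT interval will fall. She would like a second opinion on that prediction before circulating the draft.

The same reasoning fails in isolated adult mouse ventricular myocytes, where 30 µM ranolazine inhibits late sodium current yet prolongs the action potential, and eleclazine is the drug to choose for shortening. Her participants, though, are people with long QT syndrome type 3. Human ventricles rely on different repolarizing currents, and ranolazine shortens the corrected QT interval in these patients, whatever accounts for its behavior in mice. Her prediction is sound. She should keep it and compare each participant's interval on treatment with their own baseline, as proposed.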